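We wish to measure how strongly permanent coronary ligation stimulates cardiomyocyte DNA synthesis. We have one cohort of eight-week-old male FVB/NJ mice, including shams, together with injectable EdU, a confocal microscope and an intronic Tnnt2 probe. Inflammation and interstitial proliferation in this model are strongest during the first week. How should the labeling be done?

Mistaking neighboring nuclei for cardiomyocytes is the familiar worry, but the intronic probe marks the nucleus itself. Less obviously, we get one chance to observe, and our only timing cue comes from other cells. Schedules built on prompt responses make slow ones look like failures. The drug Yoda1 dehydrates red cells within minutes in saline but needs hours in culture medium, probably because calcium is lower, so it seems inert there if sampled promptly.

Following the interstitial cells would likewise make the cardiomyocytes seem inert. Their DNA synthesis peaks around days 12–15, an approximate and unexplained timing, and first-week injections underestimate it roughly tenfold or more.

Give 200 µg EdU intraperitoneally on each of days 12–15, and collect hearts on day 17. Expect only about 0.5% of cardiomyocyte nuclei to label in the border zone and 2% within the infarct. For 20% counting error, score roughly 5,500 and 1,300 nuclei, respectively.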